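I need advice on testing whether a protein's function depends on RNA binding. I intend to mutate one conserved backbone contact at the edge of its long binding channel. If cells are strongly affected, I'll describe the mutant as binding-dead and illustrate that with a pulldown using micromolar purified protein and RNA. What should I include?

"Binding-dead" could misname a protein that still binds. At micromolar levels, UPF1's isolated helicase domain can tolerate R843C with little loss of band, despite a marked cellular defect. Start from the guess that yours will too, then check, as outcomes aren't consistent between labs. Compare input-normalised recovery for mutant, wild type and RNA-free beads under your planned conditions. You needn't know whether a surviving band reflects compensating contacts or masked weakening to see that it rules out your label. Measure Kd before discussing affinity, and write "binding-dead" only if recovery drops to background.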